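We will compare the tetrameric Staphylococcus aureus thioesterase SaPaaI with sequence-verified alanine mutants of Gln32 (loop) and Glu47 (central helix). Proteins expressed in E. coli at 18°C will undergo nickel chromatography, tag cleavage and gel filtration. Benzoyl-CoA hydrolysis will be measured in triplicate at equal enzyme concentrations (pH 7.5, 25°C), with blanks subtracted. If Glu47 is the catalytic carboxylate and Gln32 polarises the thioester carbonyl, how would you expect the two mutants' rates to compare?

Removing Glu47 would eliminate the carboxylate that activates water or attacks the thioester directly. Removing Gln32 would weaken carbonyl polarisation and oxyanion stabilisation, but leave that carboxylate available. Could either loss instead reflect structural damage? Single alanine replacements of polar active-site residues usually preserve the fold, and alanine suits a helix well. Gel filtration will also expose aggregation or failed assembly, so mutants collected at the wild-type tetramer position are unlikely to be grossly damaged. Both should therefore be much slower than wild type, with E47A at or near the blank and Q32A more likely to retain a little activity, although both could fall below detection.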